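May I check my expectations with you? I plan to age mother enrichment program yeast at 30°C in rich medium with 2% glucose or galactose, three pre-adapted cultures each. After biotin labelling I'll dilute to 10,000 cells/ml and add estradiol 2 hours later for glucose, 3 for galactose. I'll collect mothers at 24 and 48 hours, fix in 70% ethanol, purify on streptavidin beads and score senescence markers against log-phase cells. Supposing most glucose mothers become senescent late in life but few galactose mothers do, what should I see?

The main consideration is whether equal clock time gives comparable replicative age. Galactose can slow division, so its mothers might look healthier simply because they are younger. However, these cultures are pre-adapted, and the difference in cycle time should be modest, roughly in line with the extra hour allowed before estradiol. Glucose mothers also slow sharply once senescent, letting steadily dividing galactose mothers catch up. To explain the contrast, galactose mothers would have to remain short of the age of senescence even at 48 hours, whereas a cycle of roughly two hours permits more than twenty divisions. The earlier sample could be somewhat mismatched, but the late comparison should hold, and bud scar staining with wheat germ agglutinin can confirm it.

Nutrient exhaustion over two days is another possibility. Starting at 10,000 cells/ml with daughters arrested, however, biomass accumulates roughly linearly and should stay well below saturation. Fixation before purification then prevents the cells from responding to the handling.

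The expected result is therefore the straightforward one. Log-phase cells should have few scars and low marker levels on both sugars. Glucose mothers should show an emerging senescent subpopulation at 24 hours and a pronounced shift by 48 hours, with enlarged cells and, if those markers are used, bright Tom70-GFP and expanded nucleoli. Galactose mothers should accumulate many scars and enlarge somewhat, but remain much nearer their own log-phase baseline, with only a small senescent tail. That pattern would indicate less senescence during ageing, without necessarily implying a longer lifespan.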